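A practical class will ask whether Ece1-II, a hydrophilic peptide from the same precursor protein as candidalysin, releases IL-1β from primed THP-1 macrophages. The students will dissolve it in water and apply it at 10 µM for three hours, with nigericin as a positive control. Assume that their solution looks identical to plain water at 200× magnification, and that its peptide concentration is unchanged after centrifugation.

**1. When does an aqueous peptide stock mislead in this assay?**

It misleads when the peptide fails to dissolve. Hydrophobic candidalysin leaves microparticles in water, giving about tenfold lower THP-1 cytotoxicity than it does from DMSO. It also gives NLRP3-dependent IL-1β release, which 1 µM peptide from DMSO does not. Labs vary in what they find, so candidalysin users should check each lot for particles and NLRP3 dependence.

**2. Does that concern apply to the class?**

No, it does not. Ece1-II is hydrophilic, the solution shows no particles, and spinning removes no peptide. Water is suitable for a peptide that demonstrably dissolves in it, and the 1 µM working dose recommended for candidalysin has no bearing on this one.

**3. How should the students proceed?**

They should treat cells in serum-free medium, give control wells an equal volume of water, and measure IL-1β and LDH. Provided that nigericin works, a reading at vehicle level means that Ece1-II causes no detectable release under these conditions. They should go ahead with water and 10 µM.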